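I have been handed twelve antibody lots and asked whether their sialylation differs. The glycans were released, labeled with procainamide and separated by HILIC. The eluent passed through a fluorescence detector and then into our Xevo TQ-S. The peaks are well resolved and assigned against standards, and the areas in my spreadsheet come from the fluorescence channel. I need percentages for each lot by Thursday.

Does the source need attention first? It would if these were glycopeptide MRM areas. Spraying and drying can strip sialic acid even when a cone-voltage ramp looks flat, and I would then tune desolvation temperature, gas flow and capillary voltage together against a measure of that loss. But my areas are fluorescence readings, recorded before the glycans reached the source. Nothing that happens in the spray can alter them. I will check the integration, divide each area by the total glycan area, and compare the lots against the assay's usual repeatability.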